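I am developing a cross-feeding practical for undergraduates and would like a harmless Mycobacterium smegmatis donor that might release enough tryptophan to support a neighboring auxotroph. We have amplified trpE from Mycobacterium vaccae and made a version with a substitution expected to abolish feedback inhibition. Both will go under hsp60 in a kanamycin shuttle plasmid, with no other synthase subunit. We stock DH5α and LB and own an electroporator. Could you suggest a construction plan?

Use DH5α for the unmodified gene, but introduce the mutant ligation directly into your donor species. E. coli transcribes from hsp60, and a deregulated TrpE can leave you without a single correct clone while its parent gives no trouble. Supplying one subunit and growing on LB do not guarantee protection from the presumed metabolic toxicity.

Have electrocompetent M. smegmatis waiting, and cut the vector with two different enzymes to reduce background. Remove salt from the ligation, then try 2.5 kV, 25 µF and 1,000 Ω with a 0.2 cm gap. Expect far fewer transformants than intact plasmid gives, so put the entire outgrowth on 25 µg/mL kanamycin.

After three to five days, test colonies with one vector primer and one insert primer. Amplify the whole cassette, including its promoter, for digestion and sequencing, and keep the construct as a mycobacterial stock. Confirm improved fluoro-anthranilate tolerance on tryptophan-free medium before attempting cross-feeding.

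This advice extends a narrow evidence base to a new allele. You can test it by sparing a little mutant ligation for DH5α.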